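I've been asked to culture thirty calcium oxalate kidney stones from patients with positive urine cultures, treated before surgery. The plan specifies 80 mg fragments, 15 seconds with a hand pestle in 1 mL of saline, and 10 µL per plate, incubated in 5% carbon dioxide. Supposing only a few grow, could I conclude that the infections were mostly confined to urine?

What bothers me is that one specimen offers its bacteria freely, while the other has to be broken open. Detection falls wherever dense material separates a target from the test. I remember that rat brain vessels tightly sheathed by astrocytes can fail to stain with a vessel antibody, possibly because it cannot reach them, although the vessels are plainly there.

My sheath would be the mineral left in lumps by the pestle. Organisms probably remain inside, and treatment may already have made them scarce. With a hundredth of the suspension on each plate, I could easily see nothing and wrongly clear the stones of involvement.

So I couldn't draw that conclusion. Colonized stones can give only 100–1,000 CFU/mL, where the way they are crushed decides between positive and negative. Brief grinding may miss about one positive in four, though that figure is provisional. One short bead-beating cycle seems to release more than enough to offset any killing. I'll propose 15 seconds at about 8,000 rpm with metal beads in a reinforced tube, incubate for 48–72 hours, and compare even sparse isolates with the urine results and processing blanks.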